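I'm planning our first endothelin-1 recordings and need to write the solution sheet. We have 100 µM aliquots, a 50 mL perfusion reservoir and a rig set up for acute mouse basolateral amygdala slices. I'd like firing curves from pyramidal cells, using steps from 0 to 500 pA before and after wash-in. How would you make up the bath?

Start from how much the preparation can bear, since all of it will be soaked in an active compound. Beyond that limit, things stop working for reasons unrelated to your question, and the failure is easily mistaken for a finding. People who silence fly smell neurons with a genetically encoded toxin have this problem: high expression injures the axons whose shape they hoped to study.

For you, the limit comes from the slice's blood vessels. They constrict at 1 nM endothelin-1 or more, probably dragging tissue past the pipette, and you lose both stability and spikes. You would record far more inhibition than you could attribute to neuronal receptors.

Aim beneath that vascular threshold, at about 200 pM. Make three successive tenfold dilutions of your stock to reach 100 nM, then put 100 µL in the reservoir. Check that a nearby large vessel stays the same width and that series resistance remains within 15% of baseline for 30 minutes. If either changes, take a fresh slice and use 50 or 25 µL. Expect only a partial drop in firing, and don't raise the dose to enlarge it.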